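A fly biologist would naturally assume that cells with normal-looking actin move normally. Yet I read that the actin reporter GMA-GFP alters the speed of pupal fat cells, for unknown reasons, while the pictures look fine.

Similarly, a genetic line used to label fly neurons can apparently shorten their branches, possibly through toxicity. Examining more brains only repeats the error, because all carry the same labelling system. In both cases, making something visible seems to change it, and consistency hides the change.

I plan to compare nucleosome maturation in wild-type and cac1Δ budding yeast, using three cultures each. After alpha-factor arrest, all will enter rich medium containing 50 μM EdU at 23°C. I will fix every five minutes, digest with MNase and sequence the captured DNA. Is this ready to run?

I too would be observing only labelled cells. EdU is my reporter, replicating chromatin my migrating cell, and my triplicates are those extra brains. The flies only give me grounds for suspicion, but I could end up blaming slow maturation on CAF-1 loss when the label contributed.

The yeast evidence, though thin and unexplained, says that this dose spares wild type yet can activate the checkpoint and severely disrupt S phase in cac1Δ. So I will rewrite the plan. I'll grow both strains in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, move them to light medium for a final hour of arrest, and release without EdU. After MNase digestion, I'll collect replicated heavy-light DNA from CsCl gradients.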